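The AG129 mouse, a workhorse of dengue drug testing, has no receptors for two types of interferon, the body's antiviral alarm. A compound that protects normal mouse cells can do nothing in this animal, possibly because it works through that alarm. The compound gets the blame.

Or take E. coli K-12, used to couple foreign sugar chains to vaccine proteins. It retains genes from a defunct surface-sugar pathway, and with them present, most of the protein can go uncoupled. The imported machinery gets the blame. The mechanisms differ, but each time a familiar host can make a useful intervention look useless.

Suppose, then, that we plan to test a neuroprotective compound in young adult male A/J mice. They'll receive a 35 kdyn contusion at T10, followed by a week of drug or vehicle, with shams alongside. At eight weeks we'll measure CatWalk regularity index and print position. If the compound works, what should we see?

Again we have an intervention, a standard host, and an assumption that the host lets success show. But A/J mice look uncoordinated before anyone injures them. Their regularity is about 50% and their print positions are abnormal, and probably because of this, mild contusion adds little. Expect all three groups to look alike. Even complete protection would only bring mice to the sham level, and we might discard the drug.

Here we needn't swap or engineer the host, because another readout is known to reveal its injury. Make girdle support primary, that is, time on the front paws alone or the hind paws alone, and four-paw support secondary. First confirm that vehicle-treated injured mice differ from A/J shams, testing two-sided and accounting for speed. An effective compound should then move those support values toward the shams'.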